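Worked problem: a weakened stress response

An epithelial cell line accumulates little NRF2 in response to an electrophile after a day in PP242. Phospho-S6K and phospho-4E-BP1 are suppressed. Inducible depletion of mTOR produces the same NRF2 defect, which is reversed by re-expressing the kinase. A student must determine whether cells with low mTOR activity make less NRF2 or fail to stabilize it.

Block NRF2 degradation and measure how much protein builds up. Treat control and mTOR-depleted cultures with 2 μM MLN4924 or 10 μM MG-132 for three to four hours, alongside solvent controls and at constant oxygen. Normalize NRF2 to loading, subtract the corresponding solvent value, and compare the increases directly. Do the same with and without PP242. Preserved accumulation argues against a synthesis defect and directs attention to stabilization. Diminished accumulation is consistent with reduced synthesis.

This assay locates a step without identifying a drug's target, so it would be premature if PP242 supplied the only link to mTOR. In HEK293T cells, that compound can prevent induction when Torin1, rapamycin and starvation do not, probably by acting elsewhere. Because the evidence is limited and laboratories report mixed outcomes, always check that an independent intervention reproduces the effect in your cells.

Here, depletion and rescue already provide that evidence without any inhibitor. The student can accept mTOR's involvement under these conditions and proceed to the mechanism.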